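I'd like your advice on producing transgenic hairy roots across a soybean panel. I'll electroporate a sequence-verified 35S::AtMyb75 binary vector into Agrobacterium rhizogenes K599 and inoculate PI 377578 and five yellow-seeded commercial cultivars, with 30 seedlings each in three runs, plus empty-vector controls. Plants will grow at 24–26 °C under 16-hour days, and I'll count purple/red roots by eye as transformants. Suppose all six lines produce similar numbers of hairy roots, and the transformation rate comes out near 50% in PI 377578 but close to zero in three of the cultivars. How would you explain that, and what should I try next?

To be counted, a root must receive the Ri T-DNA, also acquire the binary T-DNA, express AtMyb75, and then make and store visible anthocyanin. Similar root numbers show that infection and Ri transfer work in all six lines. Binary transfer or 35S expression could vary, but both T-DNAs use the same virulence machinery, and 35S is broadly active in soybean roots. A fall from 50% to almost zero across many independent roots is unlikely at those steps.

The larger opportunity for loss comes after expression. AtMyb75 is only a transcription factor, and needs the host's bHLH and WD40 partners, biosynthetic enzymes and vacuolar transport. Soybean cultivars commonly carry defective pigment alleles, including w1 and t, which affect flavonoid hydroxylation. Precursors can also pass into colourless isoflavones or flavonols. A transgenic root in such a background could stay white and be counted as untransformed. Empty-vector roots are white regardless, so they cannot reveal this.

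Yellow seed alone does not identify the affected lines. The chalcone synthase silencing responsible is largely confined to the seed coat, and two of the yellow cultivars evidently do colour. White flowers, green hypocotyls and grey pubescence would be better clues, although the exact block cannot be assigned from these counts.

The likeliest explanation is that the three cultivars are transformed but make too little pigment, so the score understates their transformation rate. Before changing inoculation conditions or dropping them, test roughly 20 to 30 white roots per cultivar by transgene PCR, with a bacterial vir gene assay to detect K599 carryover and purple PI 377578 roots as positives. Confirm expression by RT-PCR. White roots expressing AtMyb75 would establish marker failure, whereas absence of the transgene would point back to co-transformation. For the panel, switch to GFP, DsRed or the betalain reporter RUBY, none of which needs the anthocyanin pathway.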